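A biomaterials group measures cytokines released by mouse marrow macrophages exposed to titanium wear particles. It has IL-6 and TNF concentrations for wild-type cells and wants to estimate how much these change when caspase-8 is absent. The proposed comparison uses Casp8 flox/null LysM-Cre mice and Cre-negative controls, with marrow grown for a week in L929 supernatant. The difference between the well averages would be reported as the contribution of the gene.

Each concentration arises from whichever cells survived differentiation. Let a be the fraction of progenitor lineages that lose caspase-8 early and die, b the fraction that lose it late and survive, and c the fraction that retain it. Assuming equal growth among survivors, the deficient share of the well is

f = b / (b + c).

If cells secrete independently, the measured difference is roughly f times the true difference. Early deletion contributes nothing to the numerator. A flox/null cell needs just one excision, which may move lineages from b into a. This would explain why such marrow in L929 supernatant can produce no deleted macrophages: f approaches zero, however important the gene is.

The aim is therefore to increase b, which requiring two excisions may do. Rescuing cells through Ripk3 deletion or continuous necrostatin-1 would shrink the cytokine difference itself. These considerations lead to the following procedure.

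1. Breed flox/flox LysM-Cre donors and Cre-negative flox/flox littermates, with no null allele.
2. Replace the variable L929 supplement with 100 ng/mL recombinant M-CSF, in DMEM with 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate and antibiotics. Leave necroptosis unblocked.
3. Transfer 1.75 million cells per well to six-well plates on day 6.
4. Establish that f is high by PCR and immunoblot of these cells, and check their numbers and macrophage markers against controls.
5. Add particles on day 7, with 10 ng/mL LPS as a positive control. Give duplicate wells 30 µM necrostatin-1 simultaneously to probe RIPK1.
6. Assay cytokines at 3, 6 and 12 hours, together with LDH, because deficiency raises background death.

This derivation rests on an untested timing hypothesis. The separate contributions of genotype and M-CSF dose are unknown, and success differs among laboratories, so try the complete combination on a small scale first. Persistently low deletion or yield may justify a Ripk3- or Mlkl-deficient background with matched controls, although that may alter the difference being estimated.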